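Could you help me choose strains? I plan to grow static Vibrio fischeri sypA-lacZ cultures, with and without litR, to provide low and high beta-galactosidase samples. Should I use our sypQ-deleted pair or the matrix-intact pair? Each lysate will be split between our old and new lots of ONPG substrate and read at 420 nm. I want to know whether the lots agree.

Uneven growth between tubes needn't worry you, since both lots receive the same lysate.

Your strains do recall a trap: a change made for easy handling can shape a response that is then credited to the gene under study. For unknown reasons, losing litR roughly doubles this reporter in static sypQ mutants, while doing little in intact cells. That misleads anyone estimating normal repression, who needs the intact pair.

You, however, are comparing two bottles on identical enzyme. Whatever set the amount of enzyme, it cannot favour either bottle. Use the sypQ pair, which disperses easily and should give a wider spread of activities. Split each lysate equally, keep temperature and reaction time the same, and report the ratio of new to old readings.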